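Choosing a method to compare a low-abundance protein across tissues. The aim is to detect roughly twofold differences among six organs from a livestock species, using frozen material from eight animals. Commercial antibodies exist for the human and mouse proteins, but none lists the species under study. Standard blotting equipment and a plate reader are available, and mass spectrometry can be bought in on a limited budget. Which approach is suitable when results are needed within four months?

Quantitative Western blotting with a cross-reactive antibody is the best first choice, with targeted mass spectrometry as the fallback. A well-controlled blot can resolve twofold differences with eight animals, and an unlisted species often just means that nobody has tested it.

Align each immunogen with the livestock protein and buy two antibodies against non-overlapping regions, preferably with at least 85 to 90% identity and little similarity to paralogues. Overlapping immunogens can give the same off-target band, even from different suppliers. Test the antibodies on a pool from each organ, alongside human or mouse positive lysate and cells transfected with the livestock cDNA or empty vector. Leave the cDNA untagged, since tags can slow migration more than their mass predicts. Both antibodies should recognise the expressed protein and give the same tissue pattern for the band that matches it. With a scarce protein, that may not be the strongest band. If the signal is faint, try membrane or nuclear enrichment as appropriate, bearing in mind that recovery can vary between organs.

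Pulverise the tissue frozen, extract it in buffer containing 2% SDS and protease inhibitors, and measure protein by BCA. Use a dilution series to find the linear range, then load within it, typically 20 to 40 µg. Run one animal's six organs per gel with a common reference pool, and repeat the set if possible. Normalise to a total protein stain, because actin and GAPDH vary considerably among organs. Analyse log values with organ as a fixed effect and animal as a block, followed by Tukey comparisons.

If neither antibody is convincing by week five, switch to parallel reaction monitoring with two or three unique peptides and isotope-labelled standards. Get a quote now, since peptide synthesis can take four to six weeks, and confirm detection in pooled samples before paying for all 48. This becomes the first choice if the immunogens are poorly conserved or close paralogues cannot be distinguished.

An ELISA is better only if a kit has credible validation for the species and passes spike recovery and dilution tests in every organ. Untargeted proteomics may miss a scarce protein, and a custom antibody would use up most of the four months.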